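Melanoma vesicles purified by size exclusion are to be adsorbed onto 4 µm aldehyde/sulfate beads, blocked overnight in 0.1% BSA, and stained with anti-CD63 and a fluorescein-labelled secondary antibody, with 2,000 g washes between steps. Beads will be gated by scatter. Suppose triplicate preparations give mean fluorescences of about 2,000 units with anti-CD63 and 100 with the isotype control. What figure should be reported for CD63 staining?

If this number turned out wrong despite a clean isotype control, where would I look? Aldehyde beads bind protein, so leftover sites could capture antibody directly. But they would capture a matched isotype and the secondary too, and the signal of 100 shows that overnight blocking has kept this small. Anti-CD63 would have to be about twenty times stickier to explain the result, which is unlikely.

The isotype also cannot tell me whether the CD63 is on vesicles. However, CD63 spans the membrane four times, and size exclusion removes most free protein, so a large soluble contribution is improbable. Bead clumps could raise the mean, but scatter gating on single 4 µm beads deals with those, and 2,000 g pellets the beads while leaving unbound vesicles and antibody behind.

I would report a background-subtracted mean fluorescence of about 1,900 arbitrary units, from 2,000 minus 100, with the spread across the three preparations. I would give both raw values too, which amount to about 20-fold over isotype. This is clear CD63 positivity of the bead-bound preparation, and since each bead carries many vesicles, it is a bulk signal per bead.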